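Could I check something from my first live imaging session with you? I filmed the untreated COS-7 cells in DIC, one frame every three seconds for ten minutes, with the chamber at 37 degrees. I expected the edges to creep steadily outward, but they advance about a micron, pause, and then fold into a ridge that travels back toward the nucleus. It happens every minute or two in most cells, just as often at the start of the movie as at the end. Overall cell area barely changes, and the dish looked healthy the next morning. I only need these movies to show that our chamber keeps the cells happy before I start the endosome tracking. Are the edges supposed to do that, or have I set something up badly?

Yes, the edges are supposed to do that. You are watching membrane ruffling: the lamellipodium pushes outward, lifts where it hasn't attached firmly, and folds into a ridge that travels back with the rearward flow of actin. A micron or so every minute or two is ordinary, and COS-7 cells migrate very little, so their edges cycle while their area stays about the same.

Your movies are good evidence that the chamber works. Cold or light-damaged cells tend to stop ruffling, retract or bleb, whereas yours were equally active throughout and healthy the next day. For a record, draw a line across an edge in Fiji and use Reslice to make a kymograph, which should show a similar sawtooth from start to finish.

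Go ahead with the endosome tracking. Fluorescence is harder on cells than DIC, and you will probably need two to five frames per second, so begin with movies of a minute or two at the lowest usable illumination. Take a short DIC clip before and after, since continued ruffling is a handy sign that the light dose is tolerable. For longer sessions, keep the dish humidified and use CO2 or HEPES-buffered medium to hold the pH.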